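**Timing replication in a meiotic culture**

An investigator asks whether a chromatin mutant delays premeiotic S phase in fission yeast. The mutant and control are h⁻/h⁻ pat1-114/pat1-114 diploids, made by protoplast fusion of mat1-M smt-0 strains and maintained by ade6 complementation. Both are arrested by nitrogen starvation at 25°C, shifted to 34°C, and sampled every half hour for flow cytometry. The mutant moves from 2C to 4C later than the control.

These profiles arise because heat inactivates Pat1, sending arrested cells into meiosis together. When starvation alone induces ordinary h⁺/h⁻ diploids, cells that mate or express just one mating type distort the peaks, and nonswitching parents with doubly selected mat1 alleles are needed. Here every cell is stably M, has no mating partner, and enters meiosis independently of mating type. Proceed with the existing strains. Gate single cells, plot the 4C fraction against time, and compare half-maximal times across replicates. A reproducible lag indicates delayed replication in Pat1-induced meiosis.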